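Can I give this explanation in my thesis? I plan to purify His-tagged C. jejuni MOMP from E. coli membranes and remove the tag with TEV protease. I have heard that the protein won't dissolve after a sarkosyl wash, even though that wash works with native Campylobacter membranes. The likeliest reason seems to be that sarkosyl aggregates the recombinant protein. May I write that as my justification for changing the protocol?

You can offer it only as a possibility. After sarkosyl, MOMP from E. coli does resist SB3-14, LDAO and octyl-POE, while 1% SB3-14 or 5% Elugent recovers it much better from untreated total membranes. Sarkosyl might aggregate it, but it might instead wash away folded protein and leave aggregates that were already present. The difference between hosts is also unexplained.

Your protocol is justified under either explanation. Write that you omit sarkosyl because direct extraction improves recovery, and extract total membranes with 5% Elugent, since TEV works in it.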